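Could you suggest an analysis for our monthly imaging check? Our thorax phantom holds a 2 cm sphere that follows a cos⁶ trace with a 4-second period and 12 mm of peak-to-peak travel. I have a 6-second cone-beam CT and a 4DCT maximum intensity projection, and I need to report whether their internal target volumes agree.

A direct comparison will work. Fast scans can abruptly lose most of the envelope when a target that lingers at exhale moves far enough, which for a 2 cm sphere means about 15 mm or more from center. Yours moves only 6 mm from center, comfortably inside the 10 mm range where the whole path remains contourable.

Segment both images at −600 HU, clean up artifacts in the same lung window, and align on the phantom body. Both volumes should be near the geometric sweep of 8 cc. Report their difference against your usual tolerance.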